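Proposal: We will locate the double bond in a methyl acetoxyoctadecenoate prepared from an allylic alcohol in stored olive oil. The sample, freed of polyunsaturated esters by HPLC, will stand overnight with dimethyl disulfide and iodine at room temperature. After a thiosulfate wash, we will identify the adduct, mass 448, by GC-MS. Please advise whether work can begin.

Review: Interference from polyunsaturated chains is the usual objection, but your HPLC step answers it. My concern is the leaving group adjoining the reaction site. Conditions trusted to do one thing often do more, and the product then gets misidentified. In crystallography, a kinase supplied to modify a peptide probably also phosphorylates its linker, which can be mistaken for the peptide in the map.

Your unintended target is the allylic acetate. Searching at 448 would show little or nothing, and you might blame the sample.

These acetates barely react in a day. After four, they give mainly two isomeric mono(methylthio) alkenes, with tris(methylthio) products still minor. The free alcohol mainly gives the normal adduct, though acid hydrolysis converts that mostly to thioethers.

Please allow four days and search at 342 to locate the three-carbon allylic unit. Hydrogenate another portion over Adams' catalyst, find the oxygen by alpha cleavage, and assign the double bond to the remaining two carbons.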